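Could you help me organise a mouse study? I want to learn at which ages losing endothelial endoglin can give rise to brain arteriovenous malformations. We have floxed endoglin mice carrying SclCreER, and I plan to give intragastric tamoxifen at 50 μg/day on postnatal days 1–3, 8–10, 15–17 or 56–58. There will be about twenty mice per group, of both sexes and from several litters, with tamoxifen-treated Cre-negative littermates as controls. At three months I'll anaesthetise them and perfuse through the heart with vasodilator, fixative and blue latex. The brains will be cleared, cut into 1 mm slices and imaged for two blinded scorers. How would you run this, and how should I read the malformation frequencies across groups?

I'll first convert the tamoxifen into dose per body weight. At rough weights of 2, 5, 8 and 22 g, 50 µg gives 25, 10, 6 and 2 mg/kg. Adult induction commonly uses around 75 to 100 mg/kg daily, so deletion will probably decline with age and be poor in adults. Cre-negative littermates cannot reveal that failure.

Tamoxifen also acts on oestrogen receptors and can slow pup growth, although the treated controls cover its independent effects. Its residues can reach cagemates, so I'd keep induction ages in separate cages. The vasodilator and latex can distend vessels, but latex normally stops before capillaries, so venous filling remains good evidence of shunting when controls are perfused identically.

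Timing matters too. Collection at three months gives neonates about twelve weeks to develop lesions and adults only five, while early deaths could remove the worst-affected pups.

As planned, I'd expect frequencies to fall with age, but I couldn't read that as a closing window of susceptibility. Lesions would show that an age is permissive, whereas their absence would be uninterpretable. I'd pilot weight-adjusted doses at each age until brain endothelial endoglin loss is comparable, measuring the protein in separate, latex-free animals, since a Cre reporter can overstate deletion. I'd then collect at a fixed interval after induction, examine early deaths, and compare frequencies only between groups with matched deletion.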